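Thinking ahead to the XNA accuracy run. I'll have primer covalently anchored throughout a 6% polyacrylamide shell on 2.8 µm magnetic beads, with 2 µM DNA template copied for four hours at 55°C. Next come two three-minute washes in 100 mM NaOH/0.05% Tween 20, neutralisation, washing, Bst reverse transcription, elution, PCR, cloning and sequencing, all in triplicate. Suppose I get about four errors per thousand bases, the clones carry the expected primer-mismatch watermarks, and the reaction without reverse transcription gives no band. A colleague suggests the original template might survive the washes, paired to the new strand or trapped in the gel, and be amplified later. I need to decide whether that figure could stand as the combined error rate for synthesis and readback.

I'll picture myself as a template strand. I diffuse into the shell, pair with an anchored primer and spend four hours being copied. At the end I'm in a long, stable duplex, but only my partner is covalently attached to the gel.

Then 100 mM NaOH arrives, at about pH 13. Hydroxide crosses the thin shell almost immediately, my G and T bases lose protons, and my pairing collapses within seconds. Can I escape before neutralisation lets me pair again? I entered this same gel, and I have only about a micrometre to travel. Even at a pessimistic rough diffusion rate of 0.1 µm² per second, that takes around ten seconds. I get three minutes, followed by fresh alkali and three more. Only a trace of strands like me should remain.

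Now I'll take the new strand's place. I stay anchored, and six minutes in alkali is mild for the usual alkali-stable XNA backbones. I should still be intact when Bst arrives, and occasional cleavage would mainly cost yield rather than alter the sequences recovered.

Would a trace of surviving template matter? It would dilute the errors with nearly perfect sequences, but it would have to supply half the clones to make a true eight per thousand look like four. Even a tenth would only mean a true rate of about 4.4. Amplifiable leftover DNA should give a band without reverse transcription, and there is none. More decisively, the original template lacks the primer-mismatch watermark, while the clones carry it.

I'd therefore let about four errors per thousand bases stand as the combined rate for synthesis and readback, calculated from watermarked clones with primer-derived positions excluded. It includes the PCR and sequencing background, which should be small with a proofreading enzyme, and doesn't separate synthesis errors from reverse transcription errors. Template survival gives me no reason to change the washes.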